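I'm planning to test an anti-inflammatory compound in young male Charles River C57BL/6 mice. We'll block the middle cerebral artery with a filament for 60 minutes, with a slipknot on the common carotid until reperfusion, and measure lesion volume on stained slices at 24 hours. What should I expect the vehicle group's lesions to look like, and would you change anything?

Most people would use that slipknot, but even temporary carotid closure can also infarct the posterior cerebral artery territory. Expect any affected mice to have roughly double the lesion volume, which can distort your drug comparison. Results differ between labs, so first have about 20 mice scored blind for hippocampal and thalamic infarcts. If there are none, keep your protocol and monitor. Otherwise, pilot leaving the carotid open, inserting a filament with a 1.5 mm coating through the external carotid, and temporarily tying the pterygopalatine artery to keep ischemia deep. Switch if posterior infarcts become rarer and cortical flow still falls by more than 80%.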